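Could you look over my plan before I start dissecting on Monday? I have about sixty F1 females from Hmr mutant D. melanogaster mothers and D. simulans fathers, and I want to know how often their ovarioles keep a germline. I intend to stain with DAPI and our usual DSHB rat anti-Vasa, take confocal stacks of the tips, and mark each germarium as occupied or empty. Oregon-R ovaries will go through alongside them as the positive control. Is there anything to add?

Change the scoring antibody before you use those females. The rat monoclonal binds melanogaster Vasa and misses the simulans version, which is the only one that has been detected in these hybrids up to and including stage 3. You could mark nearly every occupied germarium as empty while your Oregon-R control looked perfect.

Obtain a polyclonal anti-Vasa and test it on ovaries from each parental species. Accept it only if it labels germaria in both. Then stain your hybrids with it, choosing the confocal settings on hybrid germaria because their signal may be faint.

Keep the rat antibody in a second channel for the first batch. The evidence for late melanogaster expression is qualitative and limited to one cross, and this will show whether yours behaves similarly. Check apparently empty tips with alpha-spectrin, looking for spectrosomes or fusomes, and with Traffic jam to identify somatic cells.

Your result is the number of occupied germaria divided by the number examined, reported with the antibody and your rule for choosing ovaries. Expect many to be truly empty even with the right reagent.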